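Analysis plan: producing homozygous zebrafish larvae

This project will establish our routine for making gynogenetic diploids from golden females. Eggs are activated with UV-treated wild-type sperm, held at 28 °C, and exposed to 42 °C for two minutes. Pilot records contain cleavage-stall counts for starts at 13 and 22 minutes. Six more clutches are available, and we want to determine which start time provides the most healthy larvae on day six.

We will choose by larval yield, because stalls indicate doubling without showing heat tolerance. Our leading candidate is 18 minutes, in the brief, best-tolerated gap between pronuclear fusion and first prophase. Both pilot times miss it, and interpolating between them cannot reveal it.

We will locate that gap in unheated embryos fixed every two minutes from 10 to 30 minutes and stained for DNA, α-tubulin and γ-tubulin. Each clutch will then be split among starts two minutes apart around it, plus both pilot times.

At 35–45 and 50–60 minutes, we will retain regularly cleaving embryos one division behind controls, accepting either stall type and excluding acellular patches. Yield will equal the fraction retained, times the fraction of those normal at one day, times the fraction of those with inflated swim bladders on day six. We will report every denominator and compare times within clutches. Golden pigmentation and 50 chromosomes will confirm gynogenetic diploidy.

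Evidence favoring 18 minutes is limited and does not establish greater yield per egg, so our own yields will decide.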